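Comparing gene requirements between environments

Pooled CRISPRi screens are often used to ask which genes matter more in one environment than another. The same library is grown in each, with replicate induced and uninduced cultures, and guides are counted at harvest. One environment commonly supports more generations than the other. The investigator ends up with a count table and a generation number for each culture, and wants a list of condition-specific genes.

Ideally, twice the generations would give twice the log2 fold change (LFC). In practice, count floors, escapers and shifting library composition can bend this relationship. A guide that levels off at −8 scores −1 per generation after eight generations but −0.5 after sixteen, with no biological difference. Knockdown lag pushes the opposite way. Neither division nor a linear covariate removes a curve, and replicates share the bias.

Begin by plotting long-screen against short-screen LFCs with a smooth fit. If it is straight and its slope equals the generation ratio, linear scaling is enough. Otherwise, proceed as follows.

1. Express counts per million. Average each condition's uninduced replicates to obtain each guide's baseline, b, and discard poorly covered guides.
2. Estimate strain doublings in each induced sample as n = m + log2((x + 0.5)/b), where x is induced abundance and m is culture generations.
3. Assemble one matrix, N, with guides as rows and induced samples from all conditions as columns. Obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess"). Aligning the conditions together is what removes the curve.
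4. Calculate b × 2^(n* − m), rescale each sample to its original read total, and round. Keep uninduced counts as they were.
5. Replot the corrected LFCs and fit ~ condition * exposure in DESeq2. If the slope matches the generation ratio, exposure is generations of induction, with zero for uninduced samples. If it is near one, use an induction indicator, or you will correct twice.
6. Test the interaction against a threshold, such as lfcThreshold=1 with adjusted P below 0.05. Its units follow the exposure coding, including any centering and scaling.

Interactions should now center on zero at every depletion level, with few ribosomal hits. Guides at the count floor in both conditions remain uninterpretable.

The correction assumes that most similarly depleted guides behave alike across conditions, so it can remove true global differences. Evidence for it is thin, and its scores are relative, so confirm key hits by measuring individual mutants' growth rates. Where possible, match generation numbers at the bench.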